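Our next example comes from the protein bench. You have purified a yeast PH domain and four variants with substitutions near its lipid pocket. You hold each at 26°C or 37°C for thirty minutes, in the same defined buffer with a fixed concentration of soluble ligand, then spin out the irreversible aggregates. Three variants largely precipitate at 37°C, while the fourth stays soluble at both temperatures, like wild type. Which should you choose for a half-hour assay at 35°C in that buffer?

Choose the fourth variant, and run the assay with your usual controls. If these were growth tests, I would ask for a 35°C plate first, because living yeast make more PI(4,5)P2 when heated, which may explain why some pocket mutants fail at 35°C and grow at 37°C. But your tubes contain purified protein and a fixed amount of ligand. Nothing in them can respond to heat by making more. The ordinary expectation applies, and a protein that stays soluble at both temperatures should stay soluble between them.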